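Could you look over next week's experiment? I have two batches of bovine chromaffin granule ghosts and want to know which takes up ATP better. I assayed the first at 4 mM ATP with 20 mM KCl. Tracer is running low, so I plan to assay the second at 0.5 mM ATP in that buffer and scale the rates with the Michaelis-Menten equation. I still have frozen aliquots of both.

That scaling could make the second batch look poor, because lowering ATP lowers the chloride optimum, leaving 20 mM inhibitory. Compare both batches at 0.5 mM ATP, maintained with creatine phosphate and creatine kinase. Titrate chloride from 0 to 100 mM, sampling closely below 10 mM, subtract concanamycin blanks, and compare peak rates. Retitrate if you change ATP. Lost membrane potential does not explain the fall beyond the peak, so reduce chloride instead of adding nigericin. Use acetate salts elsewhere, since sulfate, phosphate and phosphoenolpyruvate all inhibit uptake.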